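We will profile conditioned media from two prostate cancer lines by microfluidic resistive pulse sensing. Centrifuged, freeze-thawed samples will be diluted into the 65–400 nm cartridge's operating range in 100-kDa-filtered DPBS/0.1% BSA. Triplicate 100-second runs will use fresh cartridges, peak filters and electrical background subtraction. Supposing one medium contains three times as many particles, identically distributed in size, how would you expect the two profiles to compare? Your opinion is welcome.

Resistive pulse sensing detects particles one at a time as they pass through a constriction and displace conducting fluid. Pulse height scales with particle volume, giving diameter, while the number of pulses per volume of fluid gives concentration. Within the cartridge's operating range, particles rarely pass together, so size and count are essentially independent measurements.

The diluent deserves a moment's thought, since BSA aggregates would produce real pulses that electrical background subtraction would leave behind. If numerous, they would add counts to both samples and pull the ratio towards one. Here, however, the DPBS/BSA has passed through a 100-kDa filter, whose pores are far smaller than 65 nm, and albumin monomers, roughly 7 nm across, are much too small to register. Its contribution should be minor for samples diluted into the working range.

I would therefore expect two profiles of the same shape, with one about three times as high across the measured range once each is corrected for its dilution. On a logarithmic concentration axis, they would run parallel, about 0.48 log units apart. The integrated 65–400 nm concentration would differ threefold, the median diameters would match, and normalising each curve to its total would superimpose them. Agreement will be noisiest in the sparsely populated bins, usually those at larger diameters.

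The design suits this comparison, and a threefold difference should comfortably exceed the variation between fresh cartridges.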